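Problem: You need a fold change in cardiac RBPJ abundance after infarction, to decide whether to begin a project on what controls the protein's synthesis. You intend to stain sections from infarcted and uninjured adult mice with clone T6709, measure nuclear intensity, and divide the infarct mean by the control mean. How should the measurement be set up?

Solution: Measure abundance with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal. T6709 nearly misses the RBPJ in uninjured heart and stains strongly after infarction, while total staining changes little, so your ratio would suggest a large, misleading induction. My own view is that the clone prefers Notch-activated RBPJ. Findings are not uniform across labs, so run both antibodies on adjacent uninjured sections, with a no-primary control. Then image both groups at identical settings, subtract background, and start the synthesis project only if the total-RBPJ ratio supports it.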